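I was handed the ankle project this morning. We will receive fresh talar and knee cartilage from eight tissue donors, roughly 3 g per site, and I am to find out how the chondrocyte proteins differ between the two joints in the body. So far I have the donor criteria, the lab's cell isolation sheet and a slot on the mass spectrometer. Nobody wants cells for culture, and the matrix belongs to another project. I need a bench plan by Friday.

Ordinarily I would digest fresh cartilage overnight, but living chondrocytes would spend that night raising stress proteins and cholesterol synthesis enzymes and losing FOXO1 and FOXO3. A short digest with a translation blocker would still permit signaling and degradation. Since I can sacrifice viability, I will fix the tissue before any enzyme touches it.

1. I will immediately put about 1.5 g of freshly cut fragments into 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. This step decides the result. Our 4% histology fixative might impair digestion and extraction.
2. I will prepare both enzymes in high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. The tissue gets 0.1% pronase for 1 hour, then 0.1% type I collagenase overnight with agitation, both at 37°C.
3. I will strain at 100 µm, spin at roughly 300 × g for 5 minutes, wash thoroughly in PBS and snap-freeze for storage at −80°C.
4. I will lyse in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease, then reduce, alkylate and acidify. S-Trap digestion takes trypsin at 1:10 by weight for 2 hours at 47°C. Data-independent acquisition should quantify around 7,000 proteins.

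To check my handling, I will split the first several donors' tissue, fixing half before digestion and half afterward. I will run paired tests on log2 intensities, requiring a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. The halves fixed first should keep BNIP3 and CDKN1C and contain far less HMOX1, NOS2 and MMP3. Otherwise, I will fix sooner and cut smaller.

I will describe the profiles as approximately native, because the method lacks an undigested protein reference and surface proteins may still be cleaved.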